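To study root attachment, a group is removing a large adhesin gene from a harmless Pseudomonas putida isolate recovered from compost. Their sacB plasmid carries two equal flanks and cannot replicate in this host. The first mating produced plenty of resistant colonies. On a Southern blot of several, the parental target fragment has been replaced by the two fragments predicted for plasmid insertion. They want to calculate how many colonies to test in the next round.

Grow these clones without antibiotic and plate on sucrose as usual. A replicating donor helps when a strain yields no first crossover, but the blot demonstrates that crossover here.

Each integrant contains duplicated flanks. Recombination through the entry flank restores wild type, while recombination through the other deletes the gene. If a fraction p of excisions gives deletions, testing n antibiotic-sensitive survivors misses them with probability (1 − p)^n. Equal flanks suggest p near one half, although bias can lower it. Testing about twenty by PCR leaves a comfortable margin.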